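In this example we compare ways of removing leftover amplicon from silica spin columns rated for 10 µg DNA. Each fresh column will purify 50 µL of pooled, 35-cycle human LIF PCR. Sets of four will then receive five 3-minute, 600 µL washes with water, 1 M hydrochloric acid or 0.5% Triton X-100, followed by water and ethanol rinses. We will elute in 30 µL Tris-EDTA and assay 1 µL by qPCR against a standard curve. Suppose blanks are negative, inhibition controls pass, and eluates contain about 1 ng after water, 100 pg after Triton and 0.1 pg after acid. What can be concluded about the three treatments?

Let's follow the amplicon. We start with roughly 1–3 µg from the PCR, most of which binds and leaves in the purification eluate. The remainder can wash out, stay on the column, become damaged or reach our final 30 µL. We sample a thirtieth of that, and the blanks and inhibition controls tell us that contamination and reagent carryover are not setting the numbers.

We are loading below the 10 µg rating, so could a full column leave more behind? It could, perhaps severalfold if retention scales with load. But every treatment gets the same realistic load, and overturning acid's lead would take a thousandfold shift relative to Triton. Underloading is very unlikely to hide that, although our absolute residues apply only to this load.

Next we ask what the DNA turns into. Water and Triton can only dislodge it, whereas fifteen minutes in 1 M hydrochloric acid also depurinates it, producing lesions and breaks that stop the polymerase. Some of the acid's advantage may therefore be damaged DNA that is still present but invisible to qPCR. Likewise, anything that stays bound through elution goes uncounted. This limits claims about total DNA, but amplifiable material that elutes is just what would contaminate the next PCR, so the comparison holds for that purpose.

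We can conclude that acid is clearly the best of the three, leaving about 10,000-fold less elutable, amplifiable LIF DNA than water and 1,000-fold less than Triton. Triton improves on water about tenfold, and water leaves roughly 0.1% or less of the load. We should not call the acid-washed columns DNA-free, because 0.1 pg of an amplicon of, say, 200 bp is roughly half a million copies. That is negligible beside micrograms in routine preparative work, but we would use fresh columns for sensitive detection of the same target.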